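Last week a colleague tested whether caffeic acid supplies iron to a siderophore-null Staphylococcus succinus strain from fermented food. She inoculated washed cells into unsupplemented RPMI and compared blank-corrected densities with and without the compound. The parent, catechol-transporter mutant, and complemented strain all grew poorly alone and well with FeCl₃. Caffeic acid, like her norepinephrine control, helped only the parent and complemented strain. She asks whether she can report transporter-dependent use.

Her reading is sound. The thing to check in this kind of assay is whether the control medium already supplies an iron carrier. That can happen when it is enriched with commercial casamino acids, which may contain catechol-like compounds. A siderophore-null parent can then grow with nothing deliberately added while its uptake mutant fails, and the benefit of the test compound is obscured.

She used unsupplemented RPMI, so there was no hydrolysate to introduce such compounds. Her controls agree with this, since the parent had no advantage in untreated wells. Rescue by ferric chloride shows that the medium meets the strains' other needs and that the mutant can grow when iron is available. Norepinephrine shows that the assay detects catechol uptake.

She should go ahead with the ordinary analysis, subtracting each strain's untreated density from its density with caffeic acid and reporting the gains with their variation among replicates. A gain that is lost in the mutant and restored by complementation supports her conclusion. No change of medium or further titration is needed.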